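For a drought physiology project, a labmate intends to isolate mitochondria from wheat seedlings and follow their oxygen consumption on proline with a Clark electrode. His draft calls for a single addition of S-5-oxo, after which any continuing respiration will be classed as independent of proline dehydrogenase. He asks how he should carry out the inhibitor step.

His draft assumes that adding the inhibitor blocks the enzyme. In mouse mitochondria given 5 mM proline, 10 mM S-5-oxo slows liver respiration but misses kidney respiration that also requires proline dehydrogenase. Wheat could give a false negative too.

He should begin with tetrahydro-2-furoic acid (THFA), effective in both those tissues, without presuming that its advantage extends to plants. He should step up to 10 mM against vehicle, checking specificity separately on succinate. If respiration continues, he should leave it unclassified until an enzyme assay confirms nearly full inhibition under matching conditions.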